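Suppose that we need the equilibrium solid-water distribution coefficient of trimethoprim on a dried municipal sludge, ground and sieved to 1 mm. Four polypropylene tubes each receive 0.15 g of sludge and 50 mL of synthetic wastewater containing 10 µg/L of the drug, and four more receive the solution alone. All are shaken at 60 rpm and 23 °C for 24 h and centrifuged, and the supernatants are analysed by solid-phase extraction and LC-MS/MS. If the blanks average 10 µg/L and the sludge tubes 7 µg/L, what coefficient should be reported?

The mass balance comes first. Each tube starts with 0.50 µg of trimethoprim and ends with 0.35 µg dissolved. The missing 0.15 µg on 0.15 g of sludge corresponds to 1.0 µg/g, or 1,000 µg/kg. This loading is far too low to saturate the solid, and a 30% depletion is large enough to measure reasonably well.

The main question is whether 24 hours allows the drug to penetrate the grains. A rough pore diffusivity of 10⁻⁶ cm²/s, slowed one to two hundredfold by sorption, gives an apparent value of 5 × 10⁻⁹ to 10⁻⁸ cm²/s. For the largest grains, with a radius of 0.05 cm, the slowest diffusion time constant, r²/(π²D), is then roughly 7 to 14 hours. Even those would reach around 90% of equilibrium or more, and grains half that size equilibrate four times faster. Ground material passing a 1 mm sieve includes many finer particles. Doubling the coefficient would require uptake to be only about two-thirds complete, so a large kinetic shortfall is unlikely, although a small one is possible.

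Other losses could instead inflate the result. The sludge-free tubes remain at 10 µg/L, which excludes appreciable wall binding or chemical breakdown. They do not test biodegradation, but trimethoprim is generally degraded slowly even by live sludge, and dried material is unlikely to consume a substantial share of the missing drug in one day.

The coefficient is therefore 1,000 µg/kg divided by 7 µg/L, or 143 L/kg. It should be reported as about 140 L/kg (log Kd about 2.15), determined by solution depletion after 24 hours at 23 °C, and it is a reasonable estimate of the equilibrium value for this dried sludge.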